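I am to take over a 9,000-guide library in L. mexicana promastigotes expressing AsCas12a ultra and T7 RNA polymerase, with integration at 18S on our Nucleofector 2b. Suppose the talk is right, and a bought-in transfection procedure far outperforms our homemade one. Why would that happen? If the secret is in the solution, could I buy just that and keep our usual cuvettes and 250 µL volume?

The difference is real. In these cells, Lonza's Basic Parasite kit protocol delivers about twenty times the transfectants per cell that Tb-BSF does, up to around 1%. Its cause remains open. Solution, cuvette and volume change together, so I can't credit the solution alone or count on a hybrid procedure.

I will copy the whole thing. Each kit cuvette gets 10⁸ cells in 100 µL of kit reagent, plus 20 µL of water holding 10 µg of linear donor and 10 µg of crRNA-4 template, and one X-001 pulse.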